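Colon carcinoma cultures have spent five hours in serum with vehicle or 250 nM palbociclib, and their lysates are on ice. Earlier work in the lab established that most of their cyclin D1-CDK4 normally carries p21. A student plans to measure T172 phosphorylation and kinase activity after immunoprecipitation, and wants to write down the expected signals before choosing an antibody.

Let B be active p21-bound cyclin D1-CDK4 and F its active p21-free counterpart. With the drug washed away, cyclin D1 beads report B + F, while p21 beads report B, plus other p21-bound kinase.

Untreated composition suggests that F is negligible. Palbociclib, however, apparently shifts active enzyme into F, so B falls while the sum holds. T172 phosphorylation behaves likewise.

Therefore, precipitate both from each lysate, and judge inhibition by cellular phospho-pRb over total pRb. The shift is inferred from one line, so check that cyclin D1-associated activity survives p21 depletion.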